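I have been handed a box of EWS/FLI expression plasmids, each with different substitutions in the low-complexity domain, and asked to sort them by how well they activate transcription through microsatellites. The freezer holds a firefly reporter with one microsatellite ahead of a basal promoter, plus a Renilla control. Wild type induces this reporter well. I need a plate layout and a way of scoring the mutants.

Good wild-type induction doesn't tell me that this reporter is fair to weakened proteins. A mutant can look nearly dead on an isolated repeat yet match wild type when that repeat sits in its native promoter. Retesting only my hits would lose it, so every mutant goes on both designs from the start.

I'll clone about 1.6 kb of NR0B1 promoter, including the microsatellite and transcription start site, into a promoterless firefly vector. The isolated reporter must carry the same repeat allele. Repeat-free versions of both will test repeat dependence. Wild type, empty vector and an EWS-domain deletion run alongside, with protein levels kept comparable.

For each reporter, F is firefly/Renilla divided by the empty-vector ratio, and relative activity is (F_mutant − 1)/(F_wild-type − 1). The deletion's replicate scatter sets my inactive range. Without averaging reporters, I'll call mutants active on both, context-dependent, or inactive in these assays.

The native promoter can flatter a partial mutant, and evidence for this discrepancy is narrow. I'll check each class, negatives included, by depleting endogenous EWS/FLI, rescuing and sequencing RNA.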